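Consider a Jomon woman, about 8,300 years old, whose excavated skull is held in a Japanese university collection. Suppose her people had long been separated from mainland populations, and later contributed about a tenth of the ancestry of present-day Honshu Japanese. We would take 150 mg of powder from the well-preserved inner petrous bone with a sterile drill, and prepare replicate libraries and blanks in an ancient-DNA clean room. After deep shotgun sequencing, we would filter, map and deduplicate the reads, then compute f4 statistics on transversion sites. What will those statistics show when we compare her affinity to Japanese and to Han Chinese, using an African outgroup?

My first thought is that the excavators and curators were probably Japanese, so their DNA would push her towards Japanese, the very direction I expect. But dense inner petrous bone is well shielded from handling, and from any glue or varnish on the surface. Blanks check the drill-to-library reagents and plastics only insofar as they pass through those steps, so I would check the bone itself using mitochondrial mismatches and Y reads. I would expect contamination of roughly a percent or two at most. Since a Japanese contaminant is itself only a tenth Jomon, it would take many times that to rival her own signal.

Burial and laboratory heating deaminate cytosines, but using transversions removes those errors. Remaining errors and mapping bias should affect her comparison with Japanese and Han almost equally.

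I therefore expect f4(African, Jomon; Han, Japanese) to be clearly positive, with Z well above 3, meaning she shares more alleles with Japanese. Long isolation gave her people distinctive drift, and Honshu Japanese inherited a share that Han essentially lack. The value should be roughly a tenth of that obtained by substituting another Jomon genome for Japanese, and should persist in damage-bearing reads alone.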